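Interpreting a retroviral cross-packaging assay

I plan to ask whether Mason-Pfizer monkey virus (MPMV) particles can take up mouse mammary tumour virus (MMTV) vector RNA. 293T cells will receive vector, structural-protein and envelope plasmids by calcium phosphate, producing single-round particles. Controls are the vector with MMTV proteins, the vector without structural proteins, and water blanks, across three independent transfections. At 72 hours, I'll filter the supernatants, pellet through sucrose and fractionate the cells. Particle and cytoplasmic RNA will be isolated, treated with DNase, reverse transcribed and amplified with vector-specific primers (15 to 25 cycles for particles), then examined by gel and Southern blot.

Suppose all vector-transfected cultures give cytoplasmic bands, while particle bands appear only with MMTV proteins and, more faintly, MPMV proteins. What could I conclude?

I'll start by following a vector RNA. It is transcribed in the nucleus and exported, then translated, degraded or captured by assembling Gag. If captured, it leaves inside an enveloped particle, where it is sheltered from nucleases during its wait in the medium, filtration and pelleting. Some particles will lose infectivity over 72 hours, but I only need a short stretch of their RNA intact until extraction, so what I measure should still reflect incorporation.

Could I be following plasmid instead? Calcium phosphate leaves plenty of DNA on cells and in the medium, and DNase can miss some. But the culture without structural proteins receives the same vector plasmid and goes through the same steps. To explain my result, surviving DNA would have to be detectable only when structural proteins are present, across three transfections. That is unlikely, and the same blank lane argues against free RNA or ordinary vesicles as the source. The cytoplasmic bands lack this protection, so a no-RT reaction would be a cheap confirmation that they represent RNA, but the particle comparison is informative as it stands.

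I also wonder how the RNA got aboard. Gag can collect some abundant RNA without recognising a packaging signal, and that could plausibly contribute to a faint band. It would still be uptake, so it limits what I can say about mechanism without changing the answer to my question.

I would conclude that MPMV particles can incorporate MMTV vector RNA, meaning that cross-packaging occurs in this system. The fainter band suggests less incorporation than with MMTV proteins, although I would need to normalise to particle output to call it lower efficiency per particle. Claiming specific recognition would need a vector lacking its packaging signal, and claiming that the RNA can be propagated would need a transduction assay.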